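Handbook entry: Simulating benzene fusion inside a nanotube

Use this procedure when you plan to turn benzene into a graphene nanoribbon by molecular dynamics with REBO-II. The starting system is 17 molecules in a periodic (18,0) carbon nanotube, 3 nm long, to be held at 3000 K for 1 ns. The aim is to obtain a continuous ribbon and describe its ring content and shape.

1. Prepare three starting packings at about 33 guest carbons per nanometer, and add a Lennard-Jones interaction to keep the guests off the wall. The setting below is established for these conditions.

2. Raise the exponent β of the attractive C–H term from 1.4344 to 1.54 Å⁻¹, and edit nothing else in the potential. This step matters most. With standard parameters, bound hydrogen blocks complete fusion, and in practice extra heat destabilizes the tube.

3. Do not round β upward for good measure. Good ribbons form only in a narrow window, which depends on the precursor and lies within roughly 1.50–1.56. Slightly too much weakening can make the carbon clump or close up, and even 1.55 can give a cage. The reason may be that too little hydrogen stays bound to cap the edges.

4. Run for 1 ns with all hydrogen left in the cell. The recipe works this way, although it has not been compared with removing hydrogen gradually.

5. Count the hexagons in each product. Then fit a plane to the guest atoms and average their absolute distances from it. You need both numbers because cages also contain hexagons. A ribbon combines many hexagons with a small mean distance.

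6. Record the modification with the structures. It lowers the isolated C–H bond energy from about 4.5 to 3.8 eV and is tuned to a known product, so draw no conclusions about real rates, mechanisms or product preferences.

7. Adjust β by 0.01 at a time, since larger moves can skip the window. Go down if the fused carbon clumps or curls, and go up if hydrogen-rich fragments persist. Keep the setting once it repeatedly gives flat ribbons.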